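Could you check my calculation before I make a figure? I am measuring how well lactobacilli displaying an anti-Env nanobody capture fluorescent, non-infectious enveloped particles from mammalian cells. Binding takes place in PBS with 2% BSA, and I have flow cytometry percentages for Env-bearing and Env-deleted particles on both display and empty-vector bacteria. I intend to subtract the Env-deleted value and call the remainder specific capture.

That subtraction could understate capture. Env-deleted particles can stick to lactobacilli more than Env-bearing ones do, probably because producer-cell glycoproteins bind bacterial lectins, which BSA does not block.

Repeat all four combinations with and without 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) during binding, unless your nanobody recognizes mannose. Expect Env-deleted binding to fall roughly fivefold while Env-bearing binding to display cells barely moves. The evidence is limited, so confirm both effects in your strain. Then report all four values, taking capture as display minus empty-vector signal with Env-bearing particles.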